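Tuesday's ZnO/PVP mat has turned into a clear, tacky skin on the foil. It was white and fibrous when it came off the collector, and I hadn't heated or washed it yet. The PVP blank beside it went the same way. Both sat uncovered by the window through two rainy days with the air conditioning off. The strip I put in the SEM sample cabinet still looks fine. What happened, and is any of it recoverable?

Humidity got them. PVP absorbs enough water from damp air to soften at room temperature, so the fibers flowed together and stopped scattering light. The failed blank clears the ZnO, and the cabinet strip survived because it stayed dry.

Drying won't bring the fibers back, but you can salvage something:

1. Keep the cabinet strip as your Tuesday sample, and check it by SEM for fused junctions before relying on it.
2. If the material is scarce, dry and weigh the skin, redissolve it in your original solvent, and respin it, sonicating to redisperse any particles. The zinc is all still there, though fresh solution will be more reproducible.
3. If you were going to calcine it, you can still get ZnO powder that way. Take it off the foil first.

Otherwise, just respin with the same recipe, ideally below 40% relative humidity. Dry the mat straight away at about 60 °C for a few hours, under vacuum if possible, and seal it with fresh desiccant, foil and all. Do any calcination the same day. Even a good mat will dissolve in water or ethanol, so crosslink the PVP first if it has to survive a wash.

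Cut the next mat into test pieces and bag them separately, so that taking one doesn't expose the rest.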